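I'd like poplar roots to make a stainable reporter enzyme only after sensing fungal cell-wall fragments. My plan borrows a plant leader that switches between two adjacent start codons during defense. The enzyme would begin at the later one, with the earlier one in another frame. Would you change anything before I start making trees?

I'd expect some staining at rest. The Arabidopsis PI4KIII β1 leader leaks in that arrangement, and my bet is that ribosomes overshoot the earlier start. As a first try, keep your leader whole and frameshifted, give the earlier start a strong Kozak context, and add 15 nucleotides between the starts. That combination controls the PI4KIII β1 cassette tightly in stable Arabidopsis. In poplar, compare both additions, each alone and neither, using replicated dual-luciferase assays with and without elicitor. Make trees with both unless a simpler version stays quiet and induces well.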